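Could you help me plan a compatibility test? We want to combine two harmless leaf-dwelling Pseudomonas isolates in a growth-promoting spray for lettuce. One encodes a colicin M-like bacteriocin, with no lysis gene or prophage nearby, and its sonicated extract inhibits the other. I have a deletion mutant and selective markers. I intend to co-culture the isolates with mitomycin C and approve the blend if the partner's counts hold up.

That test could approve an incompatible pair. With the related syringacin M, mitomycin C boosts transcription, yet neither it nor UV brings suppression, probably because the protein stays inside. Drying releases it.

Grow the partner with the producer, and separately with the mutant, on filter discs for 16 hours. Dry for four hours at 33% relative humidity, keeping undried controls, then regrow on fresh agar until hour 48. Fewer partner colonies with the producer than with the mutant indicate antagonism. The evidence comes from one Pseudomonas syringae pair, so check against your undried controls whether drying matters here.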